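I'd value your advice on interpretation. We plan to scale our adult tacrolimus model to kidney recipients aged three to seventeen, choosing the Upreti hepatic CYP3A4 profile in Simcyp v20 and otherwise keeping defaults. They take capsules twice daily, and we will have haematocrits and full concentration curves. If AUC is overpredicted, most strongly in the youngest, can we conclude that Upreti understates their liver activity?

You would be judging one route of loss while taking another on trust. When a model leaves out a contribution, whichever component is open to revision gets assigned the difference. Brain imagers meet this when they assume that cerebrospinal fluid carries no perfusion signal, and so attribute too much flow to the neighbouring cortex.

Your trusted route is the intestine, which lets through only about a fifth of absorbed tacrolimus. If young children have more activity there than the model allows, you'll see exactly that overprediction, and may raise a liver curve that was already reasonable.

So no, that result wouldn't be enough. In v20, Upreti is paired with no intestinal ontogeny and Salem with a maturing gut. Default Upreti can give roughly twice the observed AUC, whereas Upreti in both organs can give near agreement. Support is narrow and other groups' results are mixed, so treat it as a candidate. Copy the hepatic parameters into the intestinal ontogeny, and compare with flat and maturing gut curves, leaving CYP3A5 alone. Regress predicted over observed AUC on age each time. Check troughs too, because the two-organ version can underpredict them by about a fifth.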